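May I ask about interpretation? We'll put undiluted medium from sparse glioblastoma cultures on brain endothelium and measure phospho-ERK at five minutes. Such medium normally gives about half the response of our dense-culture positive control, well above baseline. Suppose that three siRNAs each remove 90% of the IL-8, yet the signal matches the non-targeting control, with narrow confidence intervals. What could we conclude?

An unchanged output after incomplete depletion raises the question of whether the response was free to fall. One that is pinned at maximum can absorb a large loss. This is probably why strong tumour medium can stay fully active after IL-8 silencing.

Your medium, however, gives only half of what the same cells and assay can deliver. It is already submaximal, so losing most of a major activator should show, and undiluted medium is the right test.

You could take the result at face value: IL-8 makes no large contribution to early ERK activation by this medium under these conditions.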